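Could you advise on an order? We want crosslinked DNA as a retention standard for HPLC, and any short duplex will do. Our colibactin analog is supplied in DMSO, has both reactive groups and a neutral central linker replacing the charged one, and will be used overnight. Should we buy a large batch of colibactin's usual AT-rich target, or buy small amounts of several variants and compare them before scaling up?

Compare first. Your first option picks a substrate by the tastes of a molecule whose recognition machinery your reagent only partly shares. One group can supply a good fit at the preferred site and a bad fit elsewhere. Take it out, and both effects disappear, leaving the rest of the scaffold to choose, possibly quite differently.

In colibactin, the positive center probably favours the AT-rich minor groove while clashing with guanine. Without it, you could spend your budget on one of the analog's poorest substrates and recover almost no standard.

An analog of this kind can crosslink GC-centered sites strongly and the native site hardly at all, despite intact reactive groups. That is known for just one preparation, assayed at pH 5, so let your own material decide. Order matched single-site duplexes with the native center, each single GC replacement, and the double replacement. Treat them equally, stopping before the best saturates. On a denaturing gel, divide crosslinked intensity by crosslinked plus uncrosslinked intensity. Scale up the winner and check its intact mass.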